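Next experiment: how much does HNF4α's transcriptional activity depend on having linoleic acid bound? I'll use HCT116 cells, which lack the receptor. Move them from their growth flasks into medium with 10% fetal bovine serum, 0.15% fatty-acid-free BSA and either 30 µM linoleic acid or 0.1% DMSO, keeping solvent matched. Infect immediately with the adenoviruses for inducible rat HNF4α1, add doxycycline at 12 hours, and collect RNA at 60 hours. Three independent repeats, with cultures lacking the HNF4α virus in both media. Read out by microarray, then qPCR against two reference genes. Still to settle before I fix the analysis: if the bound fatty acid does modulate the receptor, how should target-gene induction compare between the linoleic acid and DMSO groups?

The comparison only works if the DMSO cells make receptor with a largely empty pocket. They arrive carrying linoleate in their lipids and then stay in 10% ordinary serum, which supplies roughly micromolar amounts, counting esterified forms. The added BSA will lower the free concentration but removes nothing from the dish. Receptor made after doxycycline will be scarce relative to this supply and binds fatty acid tightly, so it will probably load in both groups. Adding 30 µM should then change occupancy little. The no-virus cultures control for receptor-independent effects but cannot reveal this.

I should first deplete the cells for several days in delipidated serum, keep them in it throughout, and add linoleic acid back to one arm. I also need GC/MS on immunoprecipitated receptor to confirm that occupancy differs and see whether another fatty acid substitutes.

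As currently planned, target-gene induction will probably be similar in both groups even if the ligand does modulate HNF4α, so a null result would not show ligand independence.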